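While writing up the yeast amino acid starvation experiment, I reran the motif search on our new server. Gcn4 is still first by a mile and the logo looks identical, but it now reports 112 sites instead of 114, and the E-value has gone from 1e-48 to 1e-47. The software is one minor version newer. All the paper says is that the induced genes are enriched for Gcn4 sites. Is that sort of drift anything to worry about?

No, that's nothing to worry about. The same motif ranks first with the same logo, and 1e-47 supports your statement just as overwhelmingly as 1e-48. Minor versions can change defaults, rounding or random sampling, which is enough to push two borderline sites across a threshold, and two sites can easily move an E-value that small by a factor of ten.

Use the new run for the paper, since that's the one you can reproduce, and take any logo or numbers you show from it. Give the software version, settings, promoter length and background in the methods, and save the exact command and input files with the output, including the random seed if there is one. There's no need to track down the two sites or reinstall the old version. Your sentence about Gcn4 enrichment can stay as written.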